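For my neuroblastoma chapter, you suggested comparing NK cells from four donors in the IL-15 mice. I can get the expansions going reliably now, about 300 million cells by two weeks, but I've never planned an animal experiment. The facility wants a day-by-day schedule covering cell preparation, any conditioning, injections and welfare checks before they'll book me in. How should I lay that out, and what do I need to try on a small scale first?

Lay it out as one row per day, with NK injection as day 0 and columns for procedure, person responsible and welfare checks. I'd propose this, subject to the pilot and your approved protocol:

1. Day minus 14: start the expansion. Have mice, aged six to eight weeks, arrive by day minus 10.
2. Day minus 7: restimulate cultures, test for mycoplasma, and identify and weigh the mice.
3. Day minus 4: for an efficacy study, inject luciferase-labelled neuroblastoma cells intravenously, typically 0.5 to 1 million. If conditioning is needed, give it the day before, so the tumour isn't irradiated. Start at 0.9 Gy for the more sensitive NOG-IL-15 mice or 1.5 Gy for NSG-IL-15.
4. Day minus 2: wash every donor's cells and reseed without any cytokines. Cells injected straight from expansion can cause weight loss within 48 hours, severe enough with some donors to cost you mice and skew the comparison.
5. Day minus 1: image and randomise. Check for under 1% T cells, which limits graft-versus-host disease.
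6. Day 0: weigh the mice, recount the cells and check for over 85% viability. Inject 10 million washed NK cells in 200 µl PBS by tail vein. Observe for 30 minutes and again that afternoon. The hosts supply IL-15, so no cytokine injections are needed.
7. Days 1 to 7: check and weigh daily, then continue daily checks with three weighings a week.
8. Days 7, 14 and 21: image and take 50 µl of blood for NK counts.
9. Day 28: collect blood, spleen, liver, marrow and tumours.

State your humane endpoints, typically 15 to 20% weight loss, laboured breathing, paralysis or abdominal distension, and name the weekend cover.

First, pilot one donor in three irradiated and three unirradiated mice, and drop irradiation if persistence is adequate without it. The cytokine-free rest doesn't help in every lab, so compare weights and persistence with unrested cells, then check each donor's tolerability, with irradiation-only controls if you irradiate. Separately, test tumour take in three to five mice, since growth rate sets the real dates. Orthotopic adrenal implantation is better for studying a primary tumour, but needs surgery.

For the main study, budget about five mice per donor, refined from the pilot. Each donor then needs only about 70 million cells including overage, counted after the rest. Stagger donors two at a time, with tumour-only controls in each batch, and book an experienced injector, because missed veins look like poor donors.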